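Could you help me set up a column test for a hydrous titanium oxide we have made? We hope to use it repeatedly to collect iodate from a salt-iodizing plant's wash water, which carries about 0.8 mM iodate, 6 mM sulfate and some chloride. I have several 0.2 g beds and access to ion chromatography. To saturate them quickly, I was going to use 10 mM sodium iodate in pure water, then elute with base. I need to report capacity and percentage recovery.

Use the wash water for loading, even though it takes longer. On amorphous zirconium oxide, pure 10 mM iodate gives around ten times the capacity obtained from 1 mM iodate with 10 mM sulfate. It also leaves a tenth to a fifth of the load behind after base, while dilute sulfate-bearing loads usually strip fully. Your titanium oxide may behave differently, but you should check for both distortions before trusting the shortcut.

The following procedure works for the zirconium material and is a reasonable starting point for yours.

First, run wash water at its normal pH through a fresh bed until the iodate leaving equals the iodate entering. If you must simulate the water, include the sulfate. Chloride or nitrate is too weak a competitor on zirconium oxide to take its place.

Second, rinse with about 15 mL of deionized water. Subtract the iodate in the loading effluent and rinse from the total delivered to obtain the bound amount, and divide by bed mass for capacity.

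Third, elute with 0.1 M NaOH until the fractions are practically free of iodate. Divide the eluted amount by the bound amount for recovery. If some is missing, look for iodine on the solid from a spare bed treated the same way.

Fourth, wash, pass 0.1 M HCl until the effluent has the pH of the incoming acid, and give a short water rinse. Acid fully renews zirconium oxide after sulfate-rich feed, and your next loading will show whether it renews yours.

Fifth, continue to about four cycles, treating the first as a separate result because fresh sorbent may perform differently.

If you want the quick test for later work, take duplicate matched beds through identical cycles with each solution. Agreement within a few percentage points, in both first and later cycles, lets it predict recovery for this water, though never capacity. For your report, use the wash-water values.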